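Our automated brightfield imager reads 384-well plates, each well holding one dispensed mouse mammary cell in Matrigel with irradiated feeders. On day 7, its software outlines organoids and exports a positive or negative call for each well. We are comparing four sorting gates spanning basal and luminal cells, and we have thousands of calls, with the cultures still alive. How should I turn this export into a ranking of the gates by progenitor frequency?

Detection depends on clone size, whether a person or a camera does the looking. A few epithelial cells among feeders can be called negative while still containing colony-forming cells. Gates that make small clones will slip down your ranking, however many wells you image. By eye, the luminal loss is around half, and you need to measure it for your instrument.

The essential step is to replate the negatives along with the positives.

1. Save the calls and leave the plates unfixed. Ideally, harvest everything. At your scale, you can instead draw random positive and negative wells from every gate.
2. Keeping wells separate, apply 5 mg/ml dispase for 60–90 minutes at 37°C and then 0.25% trypsin/EDTA for 3–4 minutes. Disperse by pipetting.
3. Move each suspension into adherent culture with irradiated fibroblasts and mammary colony medium with serum and EGF. Basal colony detection needs 5% oxygen and 10 µM Y-27632. Transfer negative wells and small clones whole, and dilute large clones by a recorded factor.
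4. After 6–7 days, mark a source well as productive if it gave an epithelial colony.
5. For each gate, tabulate software calls against productivity. Rank by v × a + (1 − v) × b, where v is the fraction called positive, a is the productive share of tested positives, and b is the productive share of tested negatives.
6. Separately, show the median and spread of output per productive clone, calculated as colonies divided by the fraction transferred.

Check whether the ranking survives requiring several colonies, because one could come from a founder that never divided. The imager alone is adequate only if a is near one and b near zero in all four gates.

Culture can activate latent potential, so add direct colony assays if you care about activity at sorting. Calling any gate stem cells would take transplantation.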